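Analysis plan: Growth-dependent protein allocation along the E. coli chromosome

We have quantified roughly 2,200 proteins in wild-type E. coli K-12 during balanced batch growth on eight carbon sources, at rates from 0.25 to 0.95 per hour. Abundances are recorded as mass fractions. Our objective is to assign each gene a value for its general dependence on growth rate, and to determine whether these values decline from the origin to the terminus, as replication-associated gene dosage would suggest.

Slopes from our experiment alone would reflect its particular errors and media. Many could have the wrong sign, masking or reversing the positional trend. Our priority is therefore to combine independent datasets.

1. We will add every wild-type, steady-state dataset spanning at least twofold in growth rate, aiming for dozens of conditions. Batch and continuous cultures qualify, as does ribosome profiling if synthesis is an acceptable proxy.

2. Genes will be mapped to one reference genome. Mass fractions will be divided by molecular weight and renormalized to give copy fractions.

3. Each dataset will retain genes detected in at least half its conditions. We will add a pseudocount near the smallest detected fraction, about 10⁻⁸, and also run the analysis with zeros treated as missing, since they can dominate fits.

4. Within each dataset, ln(fraction) will be regressed on 0.619μ, with growth rate μ per hour, using at least three conditions, to obtain slope k and standard error SE. Fitting separately keeps laboratory offsets out of the slopes. Dosage alone predicts k = 0.5 − x, with x running from 0 at the origin to 1 at the terminus.

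5. Genes found in most datasets will receive the value Σ(k/SE²)/Σ(1/SE²), which we will correlate with x. We will inspect the weights for small datasets that dominate through accidentally tiny errors.

6. We will report sign agreement between datasets and each dataset's own positional trend.

7. At each of several sizes, we will draw about 100 random subsets of conditions, rebuild the consensus, and plot the correlation against size. If it is still strengthening at full size, we will report it as a probable underestimate.

The result averages over environments and will not describe any specific nutrient limitation. Disagreements between datasets may reflect real regulation as well as noise. The weights and cutoffs are practical defaults that have not been shown to be optimal, so we will vary them and check that the conclusion holds.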